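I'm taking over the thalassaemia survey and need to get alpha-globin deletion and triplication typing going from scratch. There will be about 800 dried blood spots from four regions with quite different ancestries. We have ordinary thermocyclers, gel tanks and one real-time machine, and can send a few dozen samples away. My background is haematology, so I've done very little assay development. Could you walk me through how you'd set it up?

I'd use multiplex gap-PCR for common deletions, a separate PCR for triplications, and send-away MLPA for unresolved samples.

1. Obtain known positive DNAs from a reference laboratory first, including heterozygotes.
2. Extract two or three 3 mm punches with a blood spot column kit, eluting in about 50 µl. Trial twenty spots, since products of around 2 kb need reasonably intact DNA.
3. Adopt the published Chong or Tan multiplex, covering 3.7, 4.2, SEA, MED, 20.5 and FIL, adding THAI if relevant. Keep the normal alpha-2 band for zygosity and the LIS1 amplification control.
4. Use hot-start polymerase, about 1 M betaine for these GC-rich genes, and 20 to 100 ng DNA. Establish each reaction singly, then combine, using 1 to 1.5% gels.
5. Add published anti-3.7 and anti-4.2 triplication PCRs.
6. Include positives and a blank in every run, separate setup from gel work, and repeat 5 to 10% blind.
7. Spend your send-aways on confirming each genotype, ambiguous patterns and unexplained microcytosis, if you have indices. Check that the laboratory accepts blood spot DNA.

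Gap-PCR finds only the deletions you target, which can bias regional comparisons. Use HBA1 and HBA2 copy number qPCR on a subset from each region to look for others, or as the fallback for degraded spots. If only the qPCR shows a missing copy, confirm it with non-overlapping primers or MLPA before counting a deletion, since a variant under a primer can hide one copy on every repeat, and such variants differ between ancestries. Non-deletional variants such as Constant Spring need separate testing.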